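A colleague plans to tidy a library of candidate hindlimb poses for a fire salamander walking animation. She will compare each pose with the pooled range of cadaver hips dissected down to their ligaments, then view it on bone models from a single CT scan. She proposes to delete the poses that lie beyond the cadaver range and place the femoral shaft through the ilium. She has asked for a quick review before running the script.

Most people would simply delete these poses, and here they would be right. Hesitation is warranted when the cadaver range is the only evidence against a pose, because ordinary walking in at least one fire salamander reads about 20° past the pooled hip extension limit. A gap like that calls for an alignment check before any verdict. Every pose on her list, however, also drives the femur through the pelvis. Two bones cannot occupy the same space, wherever the ligament limit lies. She should run the script as planned.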